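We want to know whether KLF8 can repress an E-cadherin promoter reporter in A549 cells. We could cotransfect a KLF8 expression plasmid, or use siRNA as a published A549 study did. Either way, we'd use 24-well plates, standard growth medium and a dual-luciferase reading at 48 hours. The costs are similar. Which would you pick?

One option supplies the protein, while the other relies on the cells already having it. Subtraction only tells you something when there is a real starting amount, and an earlier paper doesn't guarantee one.

Untreated A549 contains hardly any KLF8 mRNA, under one part per million. With siRNA, your reporter would probably stay flat or move for off-target reasons, and you could wrongly decide that KLF8 doesn't repress it.

Use the plasmid against an empty vector, and confirm that the protein is made. This tests whether KLF8 can repress the promoter, but not whether cells normally use it to do so. For that second question, find an expressing line in the control samples of several unrelated RNA-seq studies. Begin knockdown only after raw Ct values, compared with the housekeeping gene TBP, and a validated antibody show clear expression in your stock.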